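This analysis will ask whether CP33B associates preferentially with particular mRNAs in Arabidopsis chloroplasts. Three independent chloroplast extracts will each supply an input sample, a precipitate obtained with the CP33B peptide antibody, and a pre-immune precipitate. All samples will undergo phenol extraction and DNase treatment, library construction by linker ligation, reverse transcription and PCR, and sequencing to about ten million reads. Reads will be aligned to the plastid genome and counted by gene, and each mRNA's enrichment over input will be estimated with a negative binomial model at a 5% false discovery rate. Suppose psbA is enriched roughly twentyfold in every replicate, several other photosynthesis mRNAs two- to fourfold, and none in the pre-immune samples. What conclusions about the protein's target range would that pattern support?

Sequencing measures each RNA's share of a library, and psbA is already among the most abundant chloroplast mRNAs. A twentyfold enrichment will make it occupy much of the precipitate library, which affects the apparent enrichment of everything else. We therefore need to consider whether the two- to fourfold values could arise from library composition alone.

Reads taken up by psbA lower the shares of all other transcripts by a common factor, while loss of ribosomal RNA during washing raises them by a common factor. Either can shift the baseline, but neither changes the ranking of the mRNAs or lifts the same few above the rest in three independent extracts. Selective sticking to beads or immunoglobulin could do that, but it would also appear in the pre-immune precipitates, which show no enrichment. Composition thus affects the exact fold values without altering the pattern.

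We will read the result as showing that CP33B associates preferentially with psbA mRNA, and more weakly with a limited set of other photosynthesis mRNAs. The psbA transcript will be reported as the principal target, with enrichment roughly five to ten times that of the others. Because each value is calculated against input, this preference is over and above the high abundance of psbA. The other mRNAs that pass the 5% false discovery threshold will be reported as secondary targets, ranked by enrichment with confidence intervals. Neighbouring genes from one polycistronic transcript will be grouped, since they can be recovered on the same molecule.

These conclusions concern association in chloroplast extracts, which may be direct or through a complex, and unenriched mRNAs will be described as showing no preferential association. The supported target range is one strongly favoured transcript, psbA, together with several photosynthesis mRNAs of which a smaller fraction is recovered with the protein.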